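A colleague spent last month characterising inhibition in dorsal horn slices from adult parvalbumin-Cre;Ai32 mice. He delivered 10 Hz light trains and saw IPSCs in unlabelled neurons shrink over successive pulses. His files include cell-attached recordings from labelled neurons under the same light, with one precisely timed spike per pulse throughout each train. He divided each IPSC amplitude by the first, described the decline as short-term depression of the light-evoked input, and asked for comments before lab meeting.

His reading is sound. A fading optical response can be misleading when the presynaptic neurons stop firing partway through a train. That is a risk in the first weeks after tamoxifen induction, when photocurrents are small, and also in constitutively expressing populations that cannot keep up with the chosen rate. Reliability in another lab would not settle the matter for his cells.

His cell-attached recordings do settle it. The labelled neurons fire once on every pulse, including the last, in his preparation and with his illumination. Lost spikes in these cells therefore do not explain the decline, and he has no need to slow the trains or use older animals.

He should finish the analysis in the ordinary way. Each IPSC should be measured from the baseline just before it, allowing for any remaining decay of the previous response. He can then average repeated trains within each cell, normalise to the first response and plot amplitude against pulse number, showing which cells came from each mouse. His description can stay as written.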